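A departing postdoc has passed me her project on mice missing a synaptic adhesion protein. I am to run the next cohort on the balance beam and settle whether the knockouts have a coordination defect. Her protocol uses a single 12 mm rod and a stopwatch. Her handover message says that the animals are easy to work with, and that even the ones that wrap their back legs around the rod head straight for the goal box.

Back legs wrapped around the rod mean that some of these mice are crawling. A mouse with a mild defect can sometimes keep up with walkers that way, and the stopwatch would record nothing unusual. I suspect that gripping could suppress slips as well.

Above all, then, each trial needs a verdict before I read its numbers. I'll fix the definitions now and apply them without knowing genotype. The mouse walks if its belly stays clear and its paws step on top, crawls if it drags its belly or grips the sides, and fails if it falls, jumps or has to be rescued.

One rod won't do, either. Genotypes may part only at intermediate sizes or only at the smallest. I'll add 10, 8 and 6 mm and try controls first to verify an easy-to-hard range. The cohort gets two training days, then three filmed runs per size, working downward, with bellies and hindlimbs in shot.

My main number is each animal's walked runs divided by its attempted runs, counting failures. I'll call a mouse a walker at a given size if it walks at least twice, then compare genotypes by Fisher's exact test. Four sizes make the cutoff 0.0125. Times and hindlimb slips will come from the middle 70 cm and be shown for each style, because keeping only walks could discard the worst cases.

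Could the crawlers just be heavier or weaker? I'll weigh them and test wire hanging. Then I'll seek confirmation on a horizontal ladder, where short steps, altered limb coordination and uneven timing can accompany normal speed and misstep counts. For timing, I'll average 2|b − a|/(a + b) across consecutive step times a and b to get CV2.

Only one line underpins the idea that crawling hides deficits, and reports elsewhere are mixed, so I'll time our crawls against our walks on each rod. More crawling among knockouts at similar times would support a masked defect. A negative conclusion requires similar style, failures, slips and times on rods that really challenge them.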